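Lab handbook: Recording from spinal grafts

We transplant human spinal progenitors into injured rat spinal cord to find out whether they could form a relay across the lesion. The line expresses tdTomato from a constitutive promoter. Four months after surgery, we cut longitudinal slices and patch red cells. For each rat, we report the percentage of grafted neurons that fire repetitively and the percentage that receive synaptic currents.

Percentages taken straight from red cells may make the graft look less mature and less connected than it is. Reporters can shut off as progenitors become neurons, hiding the cells we most want. Evidence on the extent is thin, so measure it in each rat.

1. Confirm that nearly all cells are red before surgery, so that later loss is interpretable.
2. Stain sections for human nuclear antigen, NeuN and DCX. Mark human cells with the red channel hidden, so that brightness cannot steer you.
3. Calculate f, the fraction of human neurons bright enough to patch. Use native tdTomato calibrated against live slices, because antibody amplification overstates visibility.
4. Compare mature and immature cells, because lower visibility in mature cells indicates bias.
5. If a proportion v of red neurons has a property, report graft-wide bounds of f × v to f × v + 1 − f, before sampling error. The unseen neurons could all lack it or all have it.
6. Patch and dye-fill dark cells, then confirm that they are human neurons. This tests the bias directly.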